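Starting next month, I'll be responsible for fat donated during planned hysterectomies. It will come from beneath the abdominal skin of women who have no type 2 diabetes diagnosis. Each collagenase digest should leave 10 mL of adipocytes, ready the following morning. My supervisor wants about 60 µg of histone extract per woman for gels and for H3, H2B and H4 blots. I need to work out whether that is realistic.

It is realistic if acid goes onto the whole cells. That gives around 100 µg of protein, some two-thirds histone judging by stain. Taking nuclei through sucrose/NP-40 first would cut the yield two- to threefold and make it vary by donor, so I could easily miss the target.

At the bench, I'll cover washed, drained cells with 0.33 M sulfuric acid and make five Dounce passes straight away. Only then do I remove oil, using a 10-minute spin at 250 × g. The sediment and watery phase get remixed and turn slowly for 2 hours at 4°C. I'll clarify for 60 minutes at 100,000 × g and 4°C, then keep the supernatant on ice overnight with 25% final trichloroacetic acid. An identical spin collects the protein for four ice-cold acetone washes.

H3 should be recovered almost completely, and H2B mostly. To confirm my provisional 10 mL of acid, I'll blot equal cell equivalents before and after extraction, including H4 because we need it. I'll accept the target and extract directly.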